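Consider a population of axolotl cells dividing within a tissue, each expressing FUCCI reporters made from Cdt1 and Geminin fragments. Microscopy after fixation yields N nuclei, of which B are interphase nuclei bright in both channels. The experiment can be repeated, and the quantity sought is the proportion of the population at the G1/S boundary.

Because the Cdt1 signal reappears before division, B contains both G1/S and G2/M cells, making B/N an overestimate. Only the G2/M cells have replicated, so EdU distinguishes them if exposure extends back into their S phase. Label until fixation for longer than G2 plus M, without allowing labeled daughters to reach G1/S. If L of the B nuclei are labeled, those are G2/M, and the G1/S proportion is (B − L)/N. Evidence across labs is mixed, so confirm the reappearance by live imaging in your system.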